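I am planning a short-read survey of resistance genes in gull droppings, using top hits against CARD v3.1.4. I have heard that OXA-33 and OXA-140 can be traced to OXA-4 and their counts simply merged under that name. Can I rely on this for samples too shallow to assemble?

**Problem:** Left alone, one gene can appear under several names as reads tie between references. Both entries are shortened OXA-4 copies and can outnumber it even where assembly recovers OXA-4.

**Reliability:** The merge could give the wrong name, since related alleles share those stretches.

**Action:** Run separate simulations of OXA-4, OXA-1, OXA-31 and other close relatives through your pipeline at your read length. If only OXA-4 generates the shortened labels, try merging, counting each read once. Without a complete gene or distinguishing reads, report the OXA-1 family, adding OXA-4 as a candidate only after a pass.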